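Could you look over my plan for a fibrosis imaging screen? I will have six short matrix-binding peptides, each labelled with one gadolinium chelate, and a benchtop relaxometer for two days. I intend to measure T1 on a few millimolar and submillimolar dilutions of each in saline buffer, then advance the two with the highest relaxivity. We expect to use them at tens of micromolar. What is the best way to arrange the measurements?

A line fitted to 1/T1 against concentration is governed mainly by the strongest samples, and it describes weak ones only if relaxivity stays constant. A short peptide with one chelate can double its r1 between about 20 µM and 2 mM. Your candidates may vary by different amounts, so their slopes could pick the wrong winners.

Assay each stock for Gd and prepare about 0.02, 0.2 and 2 mM Gd. Measure T1 in triplicate, together with several buffer blanks and the same dilutions of plain Gd-DOTA. For every sample, calculate r1 = [1/T1(sample) − 1/T1(buffer)]/c, using seconds and mM Gd.

Spend your spare instrument time on the blanks and weakest samples. Their rates are so close that a 1% error can become about 5% in r1. If Gd-DOTA drifts along with the peptides, revisit the blank and dilutions. A rise confined to a peptide points to a real effect.

Keep one slope for any candidate that is constant within error. For the others, start by listing r1 with concentration, and choose your two on their values near 0.02 mM.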